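Ten donor bacteria for every recipient sounds like a sure way to deliver a gene. But standard delivery plasmids lack the natural signal that discourages further mating, so recipients are engaged again and again, and can die. Extra donors can mean fewer edited cells.

Implant makers face a similar reversal. A few nanometres of water-loving polymer can keep scar tissue away, while a micrometre can provoke more than a bare implant does, probably because the thicker coat is rough.

By unrelated routes, a large dose makes a sound method look useless.

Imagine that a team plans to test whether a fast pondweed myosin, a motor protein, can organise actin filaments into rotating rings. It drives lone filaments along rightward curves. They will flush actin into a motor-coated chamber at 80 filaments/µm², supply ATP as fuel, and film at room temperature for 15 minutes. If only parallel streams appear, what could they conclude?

A test at one heavy dose cannot distinguish inability from overshoot. Actin is the counterpart of the donors and the polymer: rings need filaments to collide, but crowds appear to keep them in streams aligned by the initial flush. The team could wrongly declare the motor incapable.

With another fast plant myosin, rings do best near 15 filaments/µm², around where filaments start moving collectively, and take ten minutes. Higher densities delay and suppress them while the surface still has room. The pondweed motor may differ, but longer filming would only partly offset overloading. Before judging it, the team should test about 8, 15 and 30 filaments/µm², washing away unbound actin before adding ATP.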